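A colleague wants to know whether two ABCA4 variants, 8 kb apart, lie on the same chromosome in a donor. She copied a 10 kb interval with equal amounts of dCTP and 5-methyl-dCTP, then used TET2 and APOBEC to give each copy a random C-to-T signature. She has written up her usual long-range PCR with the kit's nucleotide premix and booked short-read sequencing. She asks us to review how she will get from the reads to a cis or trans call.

The call depends on recovering molecules that span both variants, so change the PCR first: it should contain 5-methyl-dCTP too. Ordinary dNTPs seem sufficient once the signatures are fixed, but converted templates this long can give little or no full-length product with them. The methylated nucleotide can restore efficient amplification, and it pairs with G, so the signatures survive.

1. Choose a long-range polymerase that reads uracil and accepts 5-methyl-dCTP. Use primer sites that resist conversion or convert predictably.
2. Prepare 50 µl containing converted DNA, enzyme, 1× buffer, about 2 mM total magnesium and 0.3 µM of each primer. Start with 200 µM each of dATP, dGTP and dTTP, **100 µM dCTP and 100 µM 5-methyl-dCTP**.
3. Set up a matching tube with standard dNTPs. Evidence for the rescue is narrow and qualitative, and this checks it for her enzyme.
4. Heat to 94 °C for two minutes. Cycle at 94 °C for 15 seconds, the annealing temperature for 30 seconds, and 65–68 °C for 10–15 minutes. Methylated products may need stronger denaturation.
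5. Sample both tubes between cycles 15 and 30, and use the fewest cycles giving enough 10 kb product on a gel. If yield is poor, vary the methylated fraction before the extension temperature.
6. Sequence to at least 100-fold coverage per template, along with an unconverted aliquot to restore the original bases. Confirm roughly 40–60% cytosine conversion, and count templates by their distinct signatures.
7. Assemble the molecules and exclude chimeras, which show internal haplotype switches. Take a consensus of at least ten templates per haplotype, since each carries roughly seven substitution errors per 10 kb.

She can report cis if one consensus carries both variants, and trans if each carries one.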